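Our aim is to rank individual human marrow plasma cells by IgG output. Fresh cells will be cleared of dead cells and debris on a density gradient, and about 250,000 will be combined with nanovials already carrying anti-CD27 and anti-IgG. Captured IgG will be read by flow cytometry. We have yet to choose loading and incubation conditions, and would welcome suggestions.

Review: Debris is the familiar concern with marrow, and the gradient deals with it.

More important is that the detectors are live before the cells are separated. Whenever a product can reach other sites before measurement, it gets counted as made there. Thus a protein-synthesis label applied only to nerve cell bodies can appear in distant axons, by an uncertain route, and pass for local synthesis.

In this proposal, IgG from strong secretors will reach other cells' nanovials during mixing. Chilling reduces release without ending it, so non-secretors would enter the ranking as producers.

I suggest suspending the chilled cells in 50 µL and adding unconjugated anti-IgG to about 25 µg/mL. Only then mix them with the nanovials, add 1 mL of cold biotin-free medium, and leave on ice for an hour. Rinse twice on a 20 µm strainer, because remaining blocker would compete for the IgG you want. Finally, rotate in warm, blocker-free medium for about 30 minutes, as longer capture can saturate nanovials and blur the top of your ranking.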